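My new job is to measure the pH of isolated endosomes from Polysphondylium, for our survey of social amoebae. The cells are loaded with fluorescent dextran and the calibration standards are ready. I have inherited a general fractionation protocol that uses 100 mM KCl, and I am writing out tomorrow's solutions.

That KCl worries me. In the related Dictyostelium, monovalent ions beyond about 25 mM can make vesicles aggregate and alkalinize, and adding ATP afterwards may not rescue them. I will start with 210 mM sucrose and 20 mM HEPES, taken to pH 7.3 with Tris, keeping potassium plus sodium near 18 mM from lysis to reading. Findings are mixed even for Dictyostelium, and my species may behave differently. I will therefore split one harvest across a salt series, balancing osmolarity with sucrose, and compare acidity and aggregation before committing.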